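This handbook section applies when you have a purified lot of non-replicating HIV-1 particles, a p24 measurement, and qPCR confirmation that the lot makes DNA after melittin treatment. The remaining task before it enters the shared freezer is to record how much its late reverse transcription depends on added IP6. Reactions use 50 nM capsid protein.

1. Start near 10 µg/mL melittin, even if less gives abundant DNA. Below about 2.5 µg/mL, late products can form without IP6, perhaps because surviving membrane shelters cores.
2. Run 1, 2.5, 5, 10 and 20 µg/mL with and without 40 µM IP6, because that threshold is weakly established and may vary between lots.
3. Divide late copies with IP6 by those without, since yield alone cannot show dependence.
4. Use a dose where this ratio plateaus high and supplemented yield stays strong, so that you do not understate the requirement.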